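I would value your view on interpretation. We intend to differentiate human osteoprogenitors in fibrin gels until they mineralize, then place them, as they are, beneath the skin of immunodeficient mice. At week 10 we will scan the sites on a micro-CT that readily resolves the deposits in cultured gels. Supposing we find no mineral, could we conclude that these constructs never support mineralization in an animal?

Most people would question the scanner's sensitivity, but it already resolves your deposits. The weakness lies in asking one final observation to describe a whole history. An effect that wears off leaves much the same endpoint as one that never occurred. Silenced yeast DNA, for instance, strongly blocks an introduced polymerase at two hours, yet looks poorly protected after continuous exposure, possibly because the enzyme exploits brief openings.

Your gels might likewise hold or gain mineral for weeks before losing it. A blank scan would establish only that none was detectable at week 10, and "never" could wrongly dismiss a useful short-term implant.

Under mouse skin, precultured gelatin methacryloyl without an osteoinductive factor can carry visible mineral in weeks 1–3, only for it to be resorbed after about week 5. The evidence is slight, and fibrin needs its own check. Take a baseline scan, then scan a few mice weekly through week 5, dividing each implant's mineral content by its starting value. Confirm mineral histologically in additional explants by week 3. If you want it to last ten weeks, include an arm given BMP-2 at implantation.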